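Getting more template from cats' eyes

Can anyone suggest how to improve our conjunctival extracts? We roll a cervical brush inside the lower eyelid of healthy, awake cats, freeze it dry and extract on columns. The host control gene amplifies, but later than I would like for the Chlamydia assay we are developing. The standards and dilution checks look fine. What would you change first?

The usual response is to brush more firmly or anaesthetise the cat for a better scrape. That assumes detachment is the bottleneck, when cells must also be reached, held and then released into the lysis buffer. An abrasive head can do poorly overall.

I would change to a small flocked swab. Even with the cat asleep, it recovers on the order of five times more host DNA from healthy conjunctiva than a cervical brush.

That hasn't been established for every brand or extraction kit, so try it with yours. Allocate one device to each eye at random in infection-negative cats with no inflammation. About 8 × (SD of differences/difference sought)² + 2 cats gives 80% power. Keep processing identical and assay a single-copy host gene in duplicate against standards. Subtract swab Ct from brush Ct within each cat and, if the differences are roughly normal, use a paired t-test. At perfect efficiency, your gain is 2 raised to the mean difference.

Whether extra host DNA means more Chlamydia diagnoses needs testing in infected animals.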